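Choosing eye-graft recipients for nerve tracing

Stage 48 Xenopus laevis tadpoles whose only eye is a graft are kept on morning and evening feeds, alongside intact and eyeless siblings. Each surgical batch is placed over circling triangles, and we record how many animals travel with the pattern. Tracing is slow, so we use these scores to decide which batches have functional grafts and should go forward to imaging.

1. Move all batches and controls into clean, food-free medium 24 hours before scoring. Full tadpoles often lie still, so working grafts could be rejected.
2. Skip the morning feed and test without food. Feeding before and during a session belongs to avoidance training.
3. Count motionless animals before ranking batches, because stillness reveals nothing about sight. Dropping them only shrinks the sample.
4. Feed immediately afterward to keep the fast short.

The 24 hours rests on experience, so confirm on a few animals that most swim and stay healthy.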